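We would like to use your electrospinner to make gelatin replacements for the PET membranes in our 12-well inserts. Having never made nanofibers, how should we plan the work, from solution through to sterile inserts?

Plan on four to six weeks, starting with a training session on the spinner and a dozen practice inserts. Mounting is usually the hardest part, so settle that before using cells.

- Dissolve porcine type A gelatin, about 300 Bloom, at 20% w/v in 80% acetic acid. Stir at 40 °C in a fume hood and use it within a day.
- Start at 18 kV, 15 cm and 0.4 mL/h, at 30 to 45% humidity, collecting 15 to 20 µm on nonstick foil. Check by SEM, and raise the concentration if you see beads.
- Remove the PET, attach the mat to the housing with medical grade silicone, cure fully, and trim. Vacuum dry overnight.
- Crosslink for 24 hours in 50 mM EDC and 20 mM NHS in 95% ethanol, since untreated gelatin dissolves in medium.
- Immerse in 70% ethanol for 30 minutes, wash three times in sterile PBS, and keep wet. Ethanol only disinfects, so incubate spares in antibiotic-free medium for a week, or arrange gamma irradiation if you need true sterility.

If mounting proves too delicate, spin onto about 175 µm of polyvinylpyrrolidone (PVP) fibers, which add support and seem to limit fiber fusion in humid vapor. Ethanol dissolves PVP, so crosslink over 25% glutaraldehyde instead, for 90 minutes in a fume hood. Clamp dry, gelatin on the seeding side, soak the PVP away, quench in 2 M glycine for four hours, then wash and disinfect.

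Soak blanks at 37 °C for your full culture period and check for rim leaks, then seed alongside PET controls. If the membranes tear, blend in PCL using a shared solvent such as trifluoroethanol. If you only need a fibrous surface, spinning onto the existing PET is easier.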